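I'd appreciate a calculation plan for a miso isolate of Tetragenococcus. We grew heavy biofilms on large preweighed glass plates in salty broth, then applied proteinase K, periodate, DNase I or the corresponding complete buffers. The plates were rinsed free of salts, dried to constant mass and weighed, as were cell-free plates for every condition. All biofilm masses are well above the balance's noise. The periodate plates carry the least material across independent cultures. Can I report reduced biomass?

A biofilm signal is roughly the amount retained multiplied by the signal each unit gives. With crystal violet, that second factor can change. Protease and periodate may increase staining, possibly by loosening cells without detaching them. Your measurement is dry mass, however, and a milligram weighs the same whether it is loose or compact. The straightforward reading applies.

Subtract each plate's starting weight from its final weight, then subtract the mean change in the matching cell-free plates. Within each culture, divide the corrected treated mass by the corrected buffer control mass. One minus this fraction, multiplied by 100, is the percentage reduction.

Report the mean and confidence interval across independent cultures. If the interval for periodate lies above zero reduction, you can say that it reduced retained dry biomass. That is consistent with carbohydrates helping to build or hold this biofilm.

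Apply the same calculation to both enzymes. DNA can support an established biofilm and DNase can work in salty broth, so a loss of mass there would also be credible.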